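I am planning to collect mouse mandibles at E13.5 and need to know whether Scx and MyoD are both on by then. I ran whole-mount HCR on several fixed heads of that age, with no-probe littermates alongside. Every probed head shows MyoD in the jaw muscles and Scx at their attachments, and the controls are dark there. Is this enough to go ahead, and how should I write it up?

Yes, your whole mounts answer the question. They become unreliable when a blank facial region is taken to mean that a weak gene has not yet switched on. Early expression can be missed there, even with extra probe and good staining elsewhere, so dating onset calls for fresh-frozen sections. You have detected both genes in the jaw itself at the only stage you need, and your conclusion rests on no negative result.

Finish with the usual checks. Confirm each embryo's stage by morphology, and make sure that probed and control heads were imaged at identical settings. Step through the optical planes to verify that each domain continues across neighboring planes and is distinct from autofluorescent blood cells. Then prepare a projection and a representative single plane, with the control displayed the same way.

Write that both transcripts were detected in the E13.5 jaw by whole-mount HCR. That places both onsets at or before E13.5 without implying an order, and you can collect the mandibles as planned.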